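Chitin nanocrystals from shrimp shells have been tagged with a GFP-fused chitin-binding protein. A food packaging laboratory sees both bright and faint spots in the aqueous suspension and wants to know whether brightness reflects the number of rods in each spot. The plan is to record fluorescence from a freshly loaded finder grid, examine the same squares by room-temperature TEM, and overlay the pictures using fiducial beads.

A quick overlay could assign a whole bundle to a spot that held one rod when its brightness was measured.

To see why, let rod i lie at xᵢ while wet. Its TEM position is yᵢ = T(xᵢ) + dᵢ, where T converts between microscope coordinates and dᵢ is movement during drying. Beads can supply T, but each rod has its own dᵢ, which no shared alignment removes. Drying before both images eliminates that term but sacrifices much of the GFP signal. We therefore need a moist matrix that makes dᵢ small and transmits electrons.

For cellulose nanocrystals, 1% gelatin meets these conditions. Combine equal masses of 2% gelatin and labeled rods at 0.002 mg/mL, warm at 45 °C for 15 minutes, and cool to room temperature. Settle 5 µL on a Formvar/carbon finder grid for 2 minutes, blot, and record fluorescence immediately. Dry it for TEM without rinsing or staining.

Chitin needs its own validation. Check that the label survives warming and that one T aligns many neighboring rods before interpreting brightness.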